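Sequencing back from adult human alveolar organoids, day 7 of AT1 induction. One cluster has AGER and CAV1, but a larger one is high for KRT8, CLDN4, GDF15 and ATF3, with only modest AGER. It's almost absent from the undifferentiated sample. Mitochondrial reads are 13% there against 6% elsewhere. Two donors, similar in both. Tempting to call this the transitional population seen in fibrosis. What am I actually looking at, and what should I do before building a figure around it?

My best bet is stressed, partly differentiated cells produced by the induction, with dissociation adding to the signature. They may resemble the fibrotic population, but those four genes also rise with general epithelial stress. The mitochondrial reads suggest damage, and induced organoids usually need harsher digestion, so your undifferentiated sample doesn't control for that. Fragile AT1 cells are also lost preferentially, which could inflate this cluster's share.

The deciding experiment is to fix intact day 7 organoids and stain for CLDN4, KRT8, AGER and cleaved caspase-3, adding GDF15 RNAscope if possible. Plentiful CLDN4-high, AGER-low, caspase-negative cells mean the state predates digestion. If they're scarce, suspect the prep, and shorten the digest or sequence nuclei. Staining confined to dying cores points to culture stress, so try smaller organoids or less inducer.

If you induced with a LATS inhibitor while withdrawing CHIR and growth factors, that combination can leave adult organoids unhealthy and hard to dissociate. Compare with the inhibitor in complete expansion medium, which still induces AGER. Expect transitional cells there too, so look at whether GDF15 and ATF3 fall.

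Meanwhile, check genes per cell, doublets and FOS, JUN and heat shock scores, and see whether the cluster survives stricter mitochondrial filtering and removing dissociation genes. Compare it with the Adams and Habermann 2020 fibrosis datasets, looking for KRT17, MMP7, ITGB6 and CDKN2A without KRT5.

If it holds up, stain days 3, 7 and 14, ideally adding a third donor. A peak followed by rising AGER supports a transition, while persistence suggests stalling. Until then, I'd label it "KRT8/CLDN4-high" and leave fibrosis out of the figure title.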